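When does a normal result mean only that the test was easy?

Proteins attached to membrane rafts resist cold detergent even when their attachment is weakened. Strains therefore look alike until extraction is warmed to an intermediate temperature, where weak attachment fails and normal attachment holds.

Likewise, a poorly colonising Borrelia mutant can match its parent in immunodeficient mice, probably because bacterial numbers approach a ceiling. Lowering the dose reveals the defect. In each case, generous conditions let a fraction of normal function pass for the whole.

**Exercise**

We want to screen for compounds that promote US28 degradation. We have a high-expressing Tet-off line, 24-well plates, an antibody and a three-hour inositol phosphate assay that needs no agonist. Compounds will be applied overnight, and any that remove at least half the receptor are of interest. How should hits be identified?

**Solution**

Scoring by signal would also be an easy test. Full expression is the counterpart of cold extraction or the high dose, so useful degraders would look inactive and be discarded.

US28 acts as though most of it is spare, probably because downstream machinery saturates. Removing 90% leaves about half the signal, and even an invisible band can accompany strong activity. Identify hits by blotting against a lysate dilution series. For a functional follow-up, titrate doxycycline across 1–1000 pg/ml and choose expression giving half the plateau signal above receptor-negative background. Check there that a measured halving of protein clearly lowers the signal.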